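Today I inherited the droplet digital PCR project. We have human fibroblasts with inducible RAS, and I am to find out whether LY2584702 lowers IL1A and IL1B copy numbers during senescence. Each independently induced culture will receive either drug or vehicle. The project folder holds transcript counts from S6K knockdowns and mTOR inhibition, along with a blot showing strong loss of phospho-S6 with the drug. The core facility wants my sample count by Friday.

My biggest decision is the effect size, and nothing in this folder supplies it. In this kind of senescence, LY2584702 shuts down S6 phosphorylation but trims IL1A and IL1B only slightly. Removing either kinase does nearly the reverse, lowering cytokines while leaving phospho-S6 almost unchanged. Counting droplets will not alter that biology. The drug spares 4EBP1 phosphorylation and leaves S6K protein present, but the explanation remains unsettled.

First, I will look for numbers on this compound and these transcripts. Failing that, I will assume a 20% decrease, label it as my judgment, and warn that we may detect nothing.

Second, I will analyze log2 copy numbers normalized to reference genes, so one unit equals one qPCR cycle. My target is δ = −log2(1 − 0.20) = 0.32.

Third, I will split several pilot inductions between drug and vehicle. That gives me both the within-group standard deviation σ and the standard deviation s of paired differences.

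Fourth, I will size for 80% power at two-sided α = 0.025 for each gene. Our unpaired layout needs about 19(σ/δ)² + 2 cultures per group. If σ is 0.5, that is about 48, where assuming a halving would have given seven. Pairing needs 9.5(s/δ)² + 3 inductions and may be cheaper. If neither is affordable, I will aim for a confidence interval that excludes a large reduction.

Fifth, I will include combined S6K1/2 knockdown and 25 nM Torin1 as positive controls. LY2584702 will start at 2 µM, with both compounds replaced every two days.

Sixth, I will verify that the inhibitor reduces phospho-S6, leaves phospho-4EBP1 alone and keeps the cells arrested.

With working controls, I can trust a small response without concluding that S6K is dispensable. My expectation rests on one compound in one fibroblast model, so changing the compound, cells or trigger would mean another pilot.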